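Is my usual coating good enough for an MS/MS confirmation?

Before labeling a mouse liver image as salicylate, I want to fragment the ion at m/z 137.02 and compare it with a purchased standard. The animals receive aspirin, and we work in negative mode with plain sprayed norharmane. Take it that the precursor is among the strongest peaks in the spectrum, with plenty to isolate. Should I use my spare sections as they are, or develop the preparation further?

Use them as they are. Further development pays when you are short of ions. In that situation, putting 5 mM peracetic acid into the norharmane raises liver salicylate signal, by up to about threefold for a spotted standard. Any tuning then needs small increments, since 1 mM barely helps and the advantage has vanished by 10 mM.

You have plenty of precursor, though, and your question is what it is. Three times as many of the same ions would have the same identity and break into the same products.

Spot the standard on an undosed section and coat it in your usual way. Isolate the precursor as narrowly as is practical, and use the same collision energy for standard and sample. Look for the product near m/z 93.03, from loss of carbon dioxide, and run unspotted, undosed liver to assess the background. Other hydroxybenzoate isomers also give that fragment, so excluding them would take a separation, however bright the peak. Book the MS/MS session and keep your plain norharmane.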